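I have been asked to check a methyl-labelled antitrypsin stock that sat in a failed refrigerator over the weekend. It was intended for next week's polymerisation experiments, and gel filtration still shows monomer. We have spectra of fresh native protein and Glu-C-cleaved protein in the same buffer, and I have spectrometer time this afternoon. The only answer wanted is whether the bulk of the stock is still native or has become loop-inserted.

Will our existing cleaved spectrum do? Glu-C leaves the inserted strand four residues short, displacing methyl signals near the foot of sheet A by up to roughly 0.3 ppm. If I were interpreting small polymer-specific differences, I would need a P1–P1′ reference made with chymotrypsin, despite the poor recovery.

Today I am only distinguishing native from inserted protein, and that transition changes peaks throughout the spectrum. Strand length cannot confuse the answer. I will record the stock at the references' temperature, overlay all three spectra and report which pattern it follows.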